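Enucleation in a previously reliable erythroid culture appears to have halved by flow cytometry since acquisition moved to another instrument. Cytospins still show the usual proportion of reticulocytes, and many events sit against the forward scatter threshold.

Most likely the new instrument is discarding reticulocytes at the forward scatter threshold, and the culture is fine. Reticulocytes are much smaller than most erythroblasts, so a threshold that clips small events selectively lowers apparent enucleation. Scatter settings don't transfer between instruments, and the unchanged cytospins support an acquisition problem.

Run one stained sample at the current settings, then lower the threshold stepwise, raising FSC gain if needed, until the whole small population is visible with space beneath it. Enucleation should rise and then plateau near the cytospin value. A little peripheral blood from the same species helps with setup, since mature red cells are slightly smaller than cultured reticulocytes and should clear the threshold comfortably.

If that doesn't fully restore the number, check these in order:

- The inherited scatter gate may still exclude reticulocytes. Backgate the DNA-negative events that are positive for CD235a (Ter119 for mouse), then redraw the scatter and singlet gates to include them.
- The DNA dye may resolve poorly with the new optics. Confirm the laser and filter, particularly for Hoechst 33342, which is excited much less efficiently by violet than UV. Reset the gain, compensation and negative gate using red cells and an early, nucleated culture.
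- Debris or free nuclei may be inflating the denominator. Exclude dead cells and gate out pyrenocytes, which are small and DNA-bright, in the same way as before.

If reticulocytes can't be separated from noise by scatter, trigger on the erythroid marker's fluorescence. Avoid triggering on the DNA dye, which would discard the very cells you want. Validate the final settings against a cytospin count of 300 to 500 cells, or a split sample on the old instrument, and save them as a template.

Events below threshold were never recorded, so regating won't repair the affected files. Use the matching cytospins for those runs.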